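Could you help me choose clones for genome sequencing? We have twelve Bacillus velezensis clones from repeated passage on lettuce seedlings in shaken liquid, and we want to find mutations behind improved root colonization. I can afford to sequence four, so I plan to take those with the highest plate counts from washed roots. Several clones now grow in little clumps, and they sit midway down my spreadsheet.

Recheck the ranking before ordering sequences. Clumping clones can lose most of a thick root biofilm during washing, so your shortlist could miss the mutations you want.

Repeat the counts, including the ancestor, with only two gentle dips, and image roots on either side of that step. Also let each colonized seedling serve as the sole inoculum for a sterile neighbor in fresh, gently shaken medium. Plate the neighbor's root bacteria after 48 hours. Where rankings conflict and images reveal substantial shedding, prioritize the best spreaders for sequencing.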